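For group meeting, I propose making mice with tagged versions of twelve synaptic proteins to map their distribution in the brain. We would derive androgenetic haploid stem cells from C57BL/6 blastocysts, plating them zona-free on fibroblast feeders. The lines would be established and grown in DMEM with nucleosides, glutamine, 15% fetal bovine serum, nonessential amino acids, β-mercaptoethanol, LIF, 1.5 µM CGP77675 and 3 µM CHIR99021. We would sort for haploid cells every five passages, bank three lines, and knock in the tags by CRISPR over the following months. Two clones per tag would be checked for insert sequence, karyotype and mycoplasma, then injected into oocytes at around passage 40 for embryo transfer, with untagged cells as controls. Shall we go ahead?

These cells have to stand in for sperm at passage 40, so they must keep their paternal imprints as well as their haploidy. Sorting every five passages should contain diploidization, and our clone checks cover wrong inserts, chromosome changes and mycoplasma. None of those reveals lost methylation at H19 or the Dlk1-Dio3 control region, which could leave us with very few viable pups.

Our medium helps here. It avoids MEK inhibition, but removing one cause of methylation loss doesn't show that the remaining recipe is safe for months. What happens to late-passage cells in this particular mixture? The ingredients don't predict it, so we rely on experimental results, which are still limited. Paternal imprints gradually erode in serum even with the Src inhibitor, and fewer pups are born. They hold much better in serum-free medium with the same inhibitors, although fresh outgrowths need serum to get established.

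So we'll use 15% serum only for the outgrowth and the first one or two passages. After that, all expansion, banking and editing will be in N2B27 on feeders, still with LIF, 1.5 µM CGP77675 and 3 µM CHIR99021. To see whether our own lines are holding, we'll bisulfite sequence the H19 and IG regions early and then in each tagged clone before injection. Single-cell cloning can isolate a cell that has lost an imprint, so only clones well methylated at both will go into oocytes.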